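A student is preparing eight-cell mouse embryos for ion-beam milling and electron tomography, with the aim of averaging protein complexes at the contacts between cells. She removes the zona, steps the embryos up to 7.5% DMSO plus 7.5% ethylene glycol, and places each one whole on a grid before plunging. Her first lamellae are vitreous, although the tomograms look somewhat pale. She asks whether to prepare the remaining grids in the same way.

These embryos are frozen whole, at roughly 80 µm across. Size governs cooling rate, and cooling rate governs how much cryoprotectant is needed to prevent crystals. Contrast is wasted when the dose exceeds that need, as happens when this recipe is applied to isolated 35 µm blastomeres, which require only 2.33% of each agent. Her specimen has not become smaller, and separating it would destroy the contacts she wants. The established 7.5% of each is therefore appropriate, and some paleness is its expected price. She should freeze the remaining grids as planned.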